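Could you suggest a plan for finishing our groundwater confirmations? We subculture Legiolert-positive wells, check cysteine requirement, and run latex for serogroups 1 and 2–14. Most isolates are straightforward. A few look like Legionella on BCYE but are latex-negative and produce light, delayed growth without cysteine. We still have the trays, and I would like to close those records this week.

The usual plan is to restreak without cysteine and reject whatever grows again. That can discard real L. pneumophila, because some strains keep growing weakly and are also latex-negative.

Mark those records "presumptive L. pneumophila, identification pending," since the pattern alone proves nothing. Run mip qPCR on heat-lysed well fluid, or duplicate MALDI-MS requiring at least one score above 2.00. Confirm if either identifies the species. Declare a false positive only after the other positive wells and dilution trays also fail. Anything you cannot test stays presumptive.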